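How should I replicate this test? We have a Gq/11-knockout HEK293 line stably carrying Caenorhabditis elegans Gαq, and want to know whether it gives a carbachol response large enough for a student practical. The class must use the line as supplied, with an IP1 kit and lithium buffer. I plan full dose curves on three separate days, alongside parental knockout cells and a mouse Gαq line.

Best answer: Most people would worry about IP1 breaking down, but your lithium takes care of that.

More interesting is that you're applying conditions established for one protein to another. A weaker responder can then fall below detection and be judged incapable. Nematode Gαq can be silent where mouse Gαq responds, even with the chaperone RIC-8A or extra M3 receptor added singly. Labs' results are mixed, so anyone studying the protein's capacity should supply both from the start and check the requirement.

That may well happen in your cells, but it misleads only if you draw conclusions about the protein. Your students must use the line unchanged, so a flat curve correctly means that it won't serve.

Keep your three days, counting each as one replicate. Subtract unstimulated IP1, and adopt the line if its response rises with dose and clearly exceeds the parental cells' every time.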